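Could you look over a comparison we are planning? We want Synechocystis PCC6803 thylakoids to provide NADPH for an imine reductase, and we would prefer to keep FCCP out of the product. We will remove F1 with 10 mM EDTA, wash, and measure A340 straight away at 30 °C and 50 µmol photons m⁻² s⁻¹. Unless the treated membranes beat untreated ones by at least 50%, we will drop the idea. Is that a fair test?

That test would make you reject a preparation that can clear your threshold. Expect only about a third more NADPH straight after stripping. The membranes will have almost no phycobilisomes left to gather light, and resupplying them roughly doubles the rate.

Split your material into two portions at 20 µg chlorophyll/mL. Give one 10 mM EDTA for an hour at 4 °C, sonicate it on ice, and wash it twice into buffer with 10 mM MgCl₂.

Then add purified phycobilisomes to both portions, since unstripped membranes also respond. For every milliliter containing 5 µg chlorophyll, use 18 µg phycocyanin and 9 µg allophycocyanin. Keep the tubes dark at room temperature for 20 minutes, and collect the membranes by centrifugation.

Compare their slopes at 5 µg chlorophyll/mL, supplying 2 mM NADP⁺, 1 µM ferredoxin-NADP⁺ reductase and 10 µM ferredoxin. The stripped portion should be about twice as fast, which is near what 5 µM FCCP would give the unstripped one. Apply your 50% rule to this pair, and use the stripped, reconstituted membranes for the imine reduction.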